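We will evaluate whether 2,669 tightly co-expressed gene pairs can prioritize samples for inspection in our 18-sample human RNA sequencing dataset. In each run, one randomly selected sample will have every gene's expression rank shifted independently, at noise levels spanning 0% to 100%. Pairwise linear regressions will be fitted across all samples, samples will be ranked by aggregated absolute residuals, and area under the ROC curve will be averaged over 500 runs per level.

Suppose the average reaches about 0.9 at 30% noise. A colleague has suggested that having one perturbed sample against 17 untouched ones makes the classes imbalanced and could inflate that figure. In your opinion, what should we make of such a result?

Your colleague's concern is best tested against what the statistic counts. With one perturbed sample, the AUROC in each run is simply the fraction of the 17 untouched samples that it outranks. A useless score puts it anywhere in the list with equal probability, giving an average of 0.5 however many untouched samples there are. Imbalance can flatter accuracy and it affects precision, but it does not inflate AUROC. It makes individual runs coarse, which averaging over 500 runs handles well.

I would also ask whether your data have the properties that this approach relies on. Tight pairs are usually identified in large, varied collections, where genes span a wide range and no single sample controls a regression. With 18 samples, the correlations may be weaker, and the perturbed sample can pull each line towards itself. Both effects generally make detection harder, though, so neither plausibly manufactures a value of 0.9. Your 0% level should confirm a baseline near 0.5.

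The remaining question is how far the simulated fault resembles real ones. Shifting genes independently breaks pair relationships directly, whereas a swapped label or a coordinated biological shift may preserve them. That limits which problems you can claim to detect, but it does not undermine using the ranking to find samples with disrupted co-expression.

I would therefore take the result at face value as good discrimination at 30% noise. An AUROC of 0.9 means that, on average, 1.7 of the 17 untouched samples score above the perturbed one, giving it a mean position of 2.7 out of 18, compared with 9.5 by chance. That is useful for prioritizing inspection, although it does not mean that the top sample is the culprit 90% of the time. Reporting how often it lands first or in the top three would make the practical benefit clear, and no rebalancing is needed.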